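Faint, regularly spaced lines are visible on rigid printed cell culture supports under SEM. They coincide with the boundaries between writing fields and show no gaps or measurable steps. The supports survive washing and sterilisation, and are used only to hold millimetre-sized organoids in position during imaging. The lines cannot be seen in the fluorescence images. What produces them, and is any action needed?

These are stitching marks, and no action is needed. The printer can only scan a limited area at once, so it builds larger parts as adjoining fields, moving the stage between them. At each boundary, the resin receives a slightly different dose because the fields overlap and illumination varies towards their edges. That changes the local curing and shrinkage just enough to leave a faint line, which SEM picks out because it is so sensitive to surface texture.

Seams matter when they weaken a part, leak, disturb an optical surface or guide cells growing directly on them. Your supports have no gaps or steps, survive washing and sterilisation, and only have to hold a large organoid still. With nothing showing in the fluorescence images either, you can keep using them with the same print settings.

If you ever want a cleaner surface for a figure, shifting the field boundaries away from the area of interest is usually the easiest option, although simply identifying them as stitching lines in the caption is fine. Save one of the current SEM images with the print file as a reference for a good batch.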